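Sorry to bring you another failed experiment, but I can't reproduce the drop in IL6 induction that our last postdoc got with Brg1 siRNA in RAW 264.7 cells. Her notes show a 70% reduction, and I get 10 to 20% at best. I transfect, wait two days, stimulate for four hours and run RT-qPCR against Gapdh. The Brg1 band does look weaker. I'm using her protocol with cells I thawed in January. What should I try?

My best bet is incomplete knockdown. RAW 264.7 cells are hard to transfect, and a visibly weaker band can still mean enough Brg1 to induce Il6. These are the causes I'd consider, likeliest first:

1. Too much Brg1 remains. Blot your knockdown beside 100%, 50% and 25% loads of control lysate, aiming for a band no stronger than the lowest. If it falls short, try fresh siRNA at 25 to 50 nM, transfect again after 24 hours and stimulate at 72 hours. Electroporation is the next step if lipid delivery stays poor.

2. Your cells differ from hers. RAW cells drift with passage and crowding, especially if yours have been growing since January. Thaw an early vial, ideally from her stock, and test for mycoplasma. High Il6 in unstimulated wells or many spread, spiky cells suggests they are already activated.

3. The stimulus differs. Assuming you use LPS, potency varies between lots, and a saturating dose may mask partial dependence. Try 1, 10 and 100 ng/ml at two and four hours, and compare your control induction with hers.

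4. Normalization is blurring the effect. Gapdh can shift with macrophage activation, so check your raw Ct values and add Hprt or Tbp. This is unlikely to explain the whole gap.

The quickest way to separate these is to run your current cells beside an early thaw, each with nontargeting and Brg1 siRNA, with and without stimulation, taking protein from parallel wells. Measure Tnf too, since its induction is largely independent of SWI/SNF. Poor depletion points to delivery, while good depletion in both with an Il6 drop only in the early thaw points to the cells.

If Brg1 is well depleted on the blot and Il6 still holds up, Brm may be compensating, so knock down both. You can also add the dual inhibitor BRM014 at about 1 µM an hour before stimulation, which tests SWI/SNF dependence without any transfection. If only the inhibitor works, the little Brg1 left may still be enough to supply the Il6 promoter. Check by Brg1 ChIP there in control and knockdown cells, before and during stimulation.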